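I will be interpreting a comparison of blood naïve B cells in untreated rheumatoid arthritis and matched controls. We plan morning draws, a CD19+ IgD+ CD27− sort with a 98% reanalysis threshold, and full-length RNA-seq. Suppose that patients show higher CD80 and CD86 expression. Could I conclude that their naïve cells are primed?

I would be inferring a change in individual cells from the average of a selected population. Averages also move when the selection captures different kinds of cell, and testing with the selection criteria cannot distinguish these explanations. Memory cells tend to express more CD80 and CD86, so having more of them in the patients' gate would resemble priming.

This can happen, though results differ among labs. Computational gates on CITE-seq protein measurements can contain a disease-dependent non-naïve share of around 30%, memory cells included. Sorted healthy cells appear nearer 95% unmutated, from little data, and the discrepancy has no known cause.

Before concluding anything, I would reconstruct each donor's receptors and count mutations per sequence. Simply scoring them as mutated could mislead, because naïve-gate sequences in arthritis can carry a couple of mutations, against roughly a dozen in memory cells. If heavily mutated sequences are commoner in patients, priming needs to survive sensitivity analysis or single-cell confirmation.

I would not add CD20, CD21 and CD24 gates without demonstrated contamination. They shed cells, have been tried only computationally and outside autoimmunity, and would still leave me needing to compare contamination between groups.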